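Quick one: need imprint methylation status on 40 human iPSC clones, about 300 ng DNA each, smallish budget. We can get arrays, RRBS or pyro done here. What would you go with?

I'd go with pyro, assuming you want to screen out clones with faulty imprints. It is quantitative and usually cheapest for 40 samples, especially if your facility already has assays.

Convert about 250 ng per clone, which should support eight to ten PCRs at 10 to 20 ng each. Start with H19, IG-DMR, MEG3, PEG3, MEST, KCNQ1OT1, SNRPN and PLAGL1, covering both commonly disrupted and more stable regions. Include donor cells or normal blood, plus methylated and unmethylated controls. Roughly 35 to 65% is a reasonable starting range for normal, adjusted to each assay's controls.

- Choose EPIC arrays if you need most imprinted regions, want copy number information too, or would have to develop every pyro assay yourself. The 250 ng input just fits, but leaves nothing for repeats.

- I'd skip RRBS here, because its patchy coverage of imprinted regions can miss the ones you care about.

Optimize on spare control DNA before touching the clones, and confirm that the 300 ng is a Qubit measurement. Retest your chosen clones near the passage you will actually use, since imprints can drift in culture.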